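A forest score of 40 on a merged land cover map can mean patchy trees, or source maps that disagree. Because disagreement spreads the score among classes, a species living in poorly mapped country can appear to avoid almost every habitat.

Similarly, accuracy at sorting masked pictures depends on which ones the mask hides best. A rule that puts those together probably gains because "I saw nothing" suggests the answer. Each score blends its intended subject with something incidental.

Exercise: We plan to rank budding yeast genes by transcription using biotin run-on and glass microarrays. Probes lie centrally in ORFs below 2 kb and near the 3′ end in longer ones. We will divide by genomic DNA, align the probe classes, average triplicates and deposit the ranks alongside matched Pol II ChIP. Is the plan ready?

Solution: Genes differ in length, as sites do in map agreement and pictures in visibility, and length may enter the signal. On yeast membrane arrays, DNA-normalized run-on drops with length more steeply than ChIP. Glass may behave differently, but we should suspect that short genes will be overranked, even with the classes aligned.

Add a check first. Convert both log2 datasets to z-scores and fit lowess length curves within each probe design. Call run-on curve minus ChIP curve the bias. The fold error is 2^(bias × SD), using the run-on log2 standard deviation. If the curves agree, proceed. Otherwise, subtract the bias from each run-on z-score before ranking.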